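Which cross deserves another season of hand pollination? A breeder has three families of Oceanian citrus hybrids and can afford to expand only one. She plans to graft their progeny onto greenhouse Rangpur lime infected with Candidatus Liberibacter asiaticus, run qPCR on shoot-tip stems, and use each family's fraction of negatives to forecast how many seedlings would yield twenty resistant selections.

A stem reading arises whenever bacterial DNA, from living or dead cells, lies in phloem connected to the infected rootstock. In such hybrids, even tips can amplify while leaves and forced regrowth stay negative and budwood transmits nothing. Counting those plants as susceptible lowers the resistant fraction p, inflates the requirement of 20/p seedlings, and can reorder the families.

It follows that she should keep them and define p as the fraction negative in 24 months of leaf tests, budwood grafts onto healthy sweet orange, and final regrowth, alongside positive sweet orange controls. She should expand the family with the highest p.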